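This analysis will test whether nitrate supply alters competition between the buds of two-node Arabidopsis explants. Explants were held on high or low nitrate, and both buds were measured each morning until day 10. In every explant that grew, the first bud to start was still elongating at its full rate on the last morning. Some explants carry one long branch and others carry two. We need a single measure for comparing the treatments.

The primary outcome will be the day-10 relative growth index, calculated as the longer bud's length divided by the summed length of both buds. A value of 0.5 denotes equality, and 1 denotes complete dominance.

An endpoint value understates competition when the leading branch stops and a previously inhibited bud makes up the difference. In these records, every leader was growing at full speed at harvest, so no second branch can owe its length to the leader's arrest. We will therefore use the endpoint without adjustment.

Explants will be included if at least one bud exceeded about 2.5 mm/day, once we have confirmed that this cutoff divides slow from rapid growth in our curves. The percentage qualifying will be given for each treatment. We will compare the index between treatments with the explant as the unit, displaying individual values, and will interpret a lower index as weaker competition. The longest bud's lag and maximum growth rate will be reported as separate outcomes.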